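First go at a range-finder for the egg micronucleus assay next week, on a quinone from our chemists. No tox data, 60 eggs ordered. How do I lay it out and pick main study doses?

I'd run it in two rounds, wide then narrow, because quinones can have steep toxicity curves. Keep 24 eggs unincubated at about 15 °C and set them four or five days after the rest.

1. Check solubility first. Use water at 300 µL per egg or, more likely for a quinone, isopropyl myristate at 50 µL. Make solutions fresh and protect them from light.

2. Incubate 36 eggs at 37.5 °C and about 70% humidity, with turning. Candle on day 8, expecting to discard a few.

3. Give four eggs each solvent or 0.03, 0.1, 0.3, 1, 3 or 10 mg, applied to the inner shell membrane through the air cell. If short, drop to three in some dosed groups. Seal and incubate upright without turning. You don't need a positive control yet.

4. Candle daily and open on day 11, matching the main study exposure. Record survival, stunting, vessel damage and precipitate.

5. Use the second batch for three doses of about six eggs between the last well tolerated dose and the first clearly lethal one, with the remainder on solvent. If nothing died, go towards the solubility limit or 100 mg per egg. If everything died, go down in tenfold steps.

For the main study, choose a top dose giving about 50 to 70% survival, safely above the usual 40% minimum. Add a half and a quarter of it, plus one dose about 1.5 times higher in case sensitivity shifts. Include solvent and cyclophosphamide at 0.05 mg per egg. Dose eight to ten eggs per group and about fifteen in the top two, aiming to score 1,000 erythrocytes from each of six.

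Make smears from the range-finder survivors too. Quinones can damage red cells, so a living embryo may still give an unscorable slide, and that could set your top dose.

If it proves strongly toxic below 1 mg per egg with no rise in micronuclei, find the range again and retest with a single day 9 dose, still sampling on day 11, before calling it negative. Older embryos may tolerate enough to show an effect.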